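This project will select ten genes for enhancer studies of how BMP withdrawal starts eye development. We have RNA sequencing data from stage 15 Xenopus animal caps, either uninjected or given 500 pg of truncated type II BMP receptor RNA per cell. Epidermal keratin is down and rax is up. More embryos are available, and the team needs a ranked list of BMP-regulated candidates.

Such expression profiles arise from everything the injected receptor blocks. It can strongly suppress Activin/Nodal–Smad2 signaling while considerable BMP activity remains, and the combined loss promotes retinal fate. Ranking by fold change could therefore send us after the wrong enhancers.

**Dose validation.** We will inject 0, 30, 60, 125, 250 and 500 pg per cell in three clutches. Stage 15 lysates, prepared with phosphatase inhibitors and loaded at 20–75 µg, will be probed for phosphorylated and total Smad1/5/8 and Smad2. Remaining activity equals the treated phospho-Smad/loading ratio divided by the control ratio, provided totals are stable. Any phospho-Smad2 decline beyond control variation disqualifies a dose.

**Ranking.** Using the strongest qualifying dose, we will retest candidates under control, receptor, 100 µM SB431542 and combined conditions, prioritizing genes that respond to receptor alone. Should every effective dose fail, the list will be labeled as responses to dual inhibition.

**Limits.** Reports conflict and fate evidence rests mainly on grafts, so transcript effects need our own confirmation. Retinal follow-up in other systems will run with and without Activin/Nodal inhibition, because prolonged dual blockade can lower eye-field expression in adherent human embryonic stem cells.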